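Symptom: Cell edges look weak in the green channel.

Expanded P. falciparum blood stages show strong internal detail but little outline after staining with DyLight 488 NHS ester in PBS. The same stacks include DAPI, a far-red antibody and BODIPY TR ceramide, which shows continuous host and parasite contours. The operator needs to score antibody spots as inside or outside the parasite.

Diluting the ester in plain PBS is customary, but it favours protein-rich structures at the expense of membranes. When that channel must also provide outlines, the remedy is to include 3% bovine serum albumin in the dye mixture.

Here, the ceramide channel already supplies the boundaries, so no restaining is needed. Check channel alignment, overlay the antibody on the ceramide image, and score each spot slice by slice, marking those on the contour as ambiguous. Continue reading green as protein density, for which weak edges are normal.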